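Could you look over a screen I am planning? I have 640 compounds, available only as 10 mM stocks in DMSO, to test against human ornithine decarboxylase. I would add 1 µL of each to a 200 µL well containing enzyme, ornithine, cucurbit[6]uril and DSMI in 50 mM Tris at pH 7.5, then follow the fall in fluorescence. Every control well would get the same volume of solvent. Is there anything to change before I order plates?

Your signal arises when putrescine pushes DSMI out of its host, so you need a bright complex to start with. DMSO dims that complex without any enzyme present. Expect to lose about half the signal near 0.05%, and most of the assay window at your 0.5%. Matched controls correct an offset, but they cannot recover that range.

Since your stocks must stay in DMSO, react first and detect afterwards.

1. Hold 1 µL of stock with 99 µL of enzyme (178 ng/mL) at 37 °C for 15 minutes.
2. Add 100 µL of 200 µM ornithine, keeping the same temperature.
3. At set times, move 2 µL into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI.
4. Leave in the dark for more than 10 minutes, then read.

Detection now takes place at 0.005% DMSO. Switching to 10 mM Tris widens the window further, though it is no cure alone. Order enough plates and reagents for both stages, and begin screening once product is detectable and your controls give a Z-factor above 0.5.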